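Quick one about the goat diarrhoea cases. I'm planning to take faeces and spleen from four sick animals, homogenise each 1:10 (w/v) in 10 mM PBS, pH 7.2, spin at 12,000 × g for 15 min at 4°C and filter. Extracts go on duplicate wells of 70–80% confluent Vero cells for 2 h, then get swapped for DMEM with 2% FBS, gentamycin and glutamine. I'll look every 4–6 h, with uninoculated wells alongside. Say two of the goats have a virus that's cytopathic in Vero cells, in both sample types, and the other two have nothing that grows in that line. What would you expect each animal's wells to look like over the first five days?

I'd expect a split by animal. For the two infected goats, both faecal and spleen wells should look fairly normal at first, then develop patches of rounded, refractile cells, or syncytia if the virus fuses cells. As a rough guide, those would appear on days one to three and spread, with gaps and detachment by days four to five. A slow virus or a small inoculum could leave you with only early foci by then. Duplicates should broadly agree, although faeces and spleen may differ in timing because their viral loads differ.

The thing that could blur that split is toxicity from the extracts themselves. Faeces contain bile salts, proteases and sometimes bacterial toxins that pass through a filter, and spleen homogenate can also irritate cells. To mislead you, though, these would have to cause damage that keeps advancing for days. You're diluting the material tenfold, clarifying it and taking it off after only two hours, which limits the exposure considerably. Any remaining toxicity would usually show across the whole well within the first day, then level off or recover in fresh medium. Viral damage follows a lag and keeps spreading, and checks every 4–6 hours are ample to see the difference. An unusually toxic faecal sample also wouldn't explain matching damage in that goat's spleen wells.

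So the straightforward expectation holds. The two infected goats should give progressive cytopathic effect from both sample types. The other two may show a little passing rounding after inoculation, but should otherwise resemble the uninoculated wells, reaching confluence in roughly one to three days and remaining intact on day five, with just a few floating cells.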